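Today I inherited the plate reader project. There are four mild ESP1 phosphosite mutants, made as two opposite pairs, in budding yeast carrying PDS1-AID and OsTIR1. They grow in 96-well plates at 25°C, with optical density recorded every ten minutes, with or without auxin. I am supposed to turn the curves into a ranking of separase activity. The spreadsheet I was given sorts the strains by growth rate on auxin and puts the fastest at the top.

Before I trust that order, I need to know why auxin slows these cells. Fastest means most active only if they lack separase function. But a degron can leave securin behind, perhaps enough to activate separase without controlling it. The spreadsheet could be upside down.

My essential wells are therefore the parent with centromeric wild-type ESP1 and the parent with empty vector, in the same selective medium. If the extra gene slows growth on auxin, I will rank the slowest mutant as most active and the fastest as least. Relief from a poorly cleaved cohesin lacking Polo sites would reassure me further. Faster growth with extra ESP1 would rule out this ranking, and identical curves would leave me without a direction. Switching to pds1Δ won't help, as both kinds of allele can sicken it.

I'll start at 500 µM indole-3-acetic acid, tune it until the parent grows slowly but measurably, and blot for residual securin through a synchronised cycle. For each strain, including the wild-type allele, I'll fit ln(blank-corrected OD) against time during exponential growth, then divide the auxin slope by the untreated slope.

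Next I'll pair each allele with wild-type ESP1, on plasmids and in heterozygous diploids with two degron copies. A weak copy should cost least, a normal one more and a hyperactive one most. Semi-dominance could occur either way.

Then I need movies, adding auxin half an hour before G1 release and capturing labelled poles each minute. I'll count spindles exceeding both 2 µm by 10 minutes after pole separation and 2.5 µm by 15 as premature, checking ambiguous cells for a metaphase plateau. Overactive alleles should raise that count and erode the normal, roughly 1.5-fold Smc3-GFP enrichment over nuclear background between poles less than 2 µm apart. Unchanged bulk cleavage or arm separation wouldn't dissuade me.

The approach has narrow support, from one background at 25°C, so my liquid cultures need their own calibration. I'll label the ranking as cellular function and make no claim about catalysis.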